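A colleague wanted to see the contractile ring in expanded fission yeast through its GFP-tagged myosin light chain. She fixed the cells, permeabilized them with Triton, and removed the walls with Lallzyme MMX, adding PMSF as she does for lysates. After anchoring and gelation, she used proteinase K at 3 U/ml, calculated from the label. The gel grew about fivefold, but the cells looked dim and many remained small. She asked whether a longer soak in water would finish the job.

More soaking is unlikely to help, because the gel has already swollen. The cells are probably held together by undigested protein, and the first thing to change is the PMSF. Lallzyme has a protease impurity that apparently complements a minimal proteinase K treatment. She should regard the two incubations as a single digestion, part of which she switched off.

For the repeat, she should incubate about 6 OD units in 1 ml of citrate/phosphate buffer, pH 5.8, with 1.2 M sorbitol and 100 mg/ml Lallzyme for two hours at 30°C, uninhibited. That dose needs confirming for her lot. She should also assay her proteinase K on casein and supply a true 3 U/ml, since even fresh stock can fall well below its label.

The dimness has its own remedies, which are to skip Triton before wall removal and to polymerize with 0.05% fresh glutathione.

This diagnosis draws on qualitative evidence, so keeping one PMSF tube is worthwhile. Success means that cell width and nuclear diameter both rise roughly fivefold.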